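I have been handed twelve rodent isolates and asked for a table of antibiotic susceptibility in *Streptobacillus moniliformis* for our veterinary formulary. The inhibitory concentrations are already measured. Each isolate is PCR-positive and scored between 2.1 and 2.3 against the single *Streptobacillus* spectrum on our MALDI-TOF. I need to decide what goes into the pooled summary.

I should label these "*Streptobacillus* sp." and confirm them before pooling. With no competing library entry, a sister species can pass both score and PCR even where distant relatives fail, and its susceptibilities would enter my table unnoticed. I will include only isolates inside the species cluster on a *groEL*, *recA* and *gyrB* tree with type strains, settling doubts by average nucleotide identity (boundary 95–96%). Reports are few and mixed across labs, so this may not affect us. Comparing the tree with our original calls will check that.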